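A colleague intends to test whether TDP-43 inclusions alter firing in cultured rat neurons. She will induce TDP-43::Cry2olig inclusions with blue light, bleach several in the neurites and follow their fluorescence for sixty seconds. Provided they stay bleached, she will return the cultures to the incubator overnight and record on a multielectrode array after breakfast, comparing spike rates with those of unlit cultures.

Taking an inclusion that stays bleached to be permanent is customary, but sixty seconds cannot reveal loss that takes all night. In C. elegans neurites, inclusions of this fusion look immobile through six dark hours and still disappear by about twelve, for reasons that remain unsettled. Results vary among laboratories, and the lifetime in rat neurons is not established, so she should check for similar loss.

She should have illumination end when recording begins. Beforehand, she should count inclusions along a set length of intact neurite at 0, 6, 12 and 24 dark hours and at the planned end of recording. Imaging settings should stay constant, with age-matched unlit cultures as the baseline and a fresh culture each time, since blue excitation can reactivate Cry2olig.

Is an immediate start sure to work? No. It removes the overnight gap, but has not been shown to improve results, and the worms' six-hour window may not transfer. She should record from lights-off and stop before her own counts begin to fall.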